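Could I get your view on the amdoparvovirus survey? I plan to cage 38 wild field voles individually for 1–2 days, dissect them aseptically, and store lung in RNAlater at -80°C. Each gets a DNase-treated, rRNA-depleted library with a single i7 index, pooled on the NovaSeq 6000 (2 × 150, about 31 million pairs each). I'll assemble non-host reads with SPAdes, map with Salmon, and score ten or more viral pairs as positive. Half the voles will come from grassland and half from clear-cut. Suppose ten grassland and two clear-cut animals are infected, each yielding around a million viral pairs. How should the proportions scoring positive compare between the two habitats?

The single i7 index on a NovaSeq is what worries me. Its patterned flow cells allow index hopping, typically in roughly 0.1–2% of reads, and without a second index a hopped read is simply assigned to another vole.

Would that be enough to matter? Twelve infected animals contribute about 12 million viral pairs. Even at 0.1%, about 12,000 would be scattered across 38 libraries, or roughly 300 each. At 1%, it's about 3,000 each. Both are far above your threshold of ten, and individual caging and aseptic dissection can't help, because this happens after pooling.

So I'd expect essentially every vole to score positive, close to 100% in both habitats. The real difference, 10 of 19 (53%) in grassland against 2 of 19 (11%) in clear-cut, would disappear from the scores.

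I'd use unique dual indexes, include negative libraries in the pool, and set the threshold against their background. The true infections should still stand hundreds of times or more above the hopped reads, and you can confirm them by PCR on fresh lung extracts.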